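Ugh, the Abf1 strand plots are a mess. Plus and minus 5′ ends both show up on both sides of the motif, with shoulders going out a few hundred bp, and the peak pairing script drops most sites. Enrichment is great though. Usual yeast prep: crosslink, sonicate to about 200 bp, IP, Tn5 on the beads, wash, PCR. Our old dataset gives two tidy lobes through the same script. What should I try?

My best bet is the Tn5 step. What you describe is ChIPmentation, and your script probably expects ChIP-exo or ligation-based ChIP-seq. In those libraries, fragments span the bound protein, so plus ends fall to the left and minus ends to the right. Tn5 inserts wherever DNA is accessible and probably holds the cut pieces together through ordinary washes, so you also recover fragments lying entirely to one side. It can also favour longer molecules, which offer more targets. That gives both strands on both sides, with broad shoulders and perfectly good enrichment. Adding more Tn5 is unlikely to help much, and shifting reads for its 9 bp duplication won't separate the strands.

First find out how the old library was made. Sharp lobes within a few tens of bp suggest ChIP-exo, while broader ones 100 bp or so apart suggest conventional ChIP-seq. Also check that you are plotting read 1 only, as ChIP-exo pipelines expect, and swapping strands when you flip reverse-oriented motifs. Mistakes there can muddle the lobes, though they are less likely if the old data went through identical processing.

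If you need a list of bound sites, keep these data and skip peak pairing. Call peaks with MACS3, using a genome size of 1.2e7 and BAMPE mode for paired reads, then take the best Abf1 motif within about 50 bp of each summit, adjusting that window to your summit-to-motif distances. The motif is specific enough for this to work well. Loosening the pairing window will mostly add arbitrary pairs.

If you need the tidy lobes and the old data were ordinary ChIP-seq, just elute, reverse the crosslinks and use a standard ligation kit, keeping the short inserts. If they were ChIP-exo, remake the libraries with ChIP-exo 5.0, which uses adapter ligation and lambda exonuclease on the beads. Your crosslinking, sonication and IP can stay the same. Avoid the tagmentation versions of ChIP-exo, which keep the sharp stops but also tend to have shoulders.

To confirm the cause, split one IP between Tn5 and ligation, and sequence a few million reads from each. Run a little of the decrosslinked input too, since a long fragment tail would widen the shoulders with either method.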